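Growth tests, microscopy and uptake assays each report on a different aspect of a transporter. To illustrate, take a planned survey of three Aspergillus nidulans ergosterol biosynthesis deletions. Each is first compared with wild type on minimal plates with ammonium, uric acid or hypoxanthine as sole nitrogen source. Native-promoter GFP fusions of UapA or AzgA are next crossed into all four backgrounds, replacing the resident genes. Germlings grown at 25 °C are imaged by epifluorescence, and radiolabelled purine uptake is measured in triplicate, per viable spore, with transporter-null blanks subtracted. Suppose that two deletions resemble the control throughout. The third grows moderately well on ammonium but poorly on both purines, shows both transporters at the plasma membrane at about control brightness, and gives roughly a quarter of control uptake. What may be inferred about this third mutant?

The third deletion impairs the activity of UapA and AzgA while leaving their delivery to the plasma membrane essentially intact. Roughly normal amounts of transporter reach the surface, but they move purines at about a quarter of the control rate.

Each assay supplies part of this conclusion. Moderate growth on ammonium shows some general loss of fitness, while the much poorer growth on uric acid and hypoxanthine points to an additional difficulty in using purines. Microscopy shows normal location and brightness, which argues against reduced synthesis, retention inside the cell or increased turnover. The uptake assay places the defect at transport itself. Because it is expressed per viable spore with null blanks subtracted, dead spores and background uptake do not explain the shortfall.

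One might ask whether the GFP tag hinders the transporters or burdens cells with altered sterols. However, the control carries the same fusions, and the growth tests were done before any tag was introduced. The untagged mutant already grows poorly on both purines, just as the low uptake in the tagged strains predicts, so the tag does not account for the phenotype.

The altered sterol composition therefore leaves a membrane that receives both transporters but supports their function poorly, whether by affecting the proteins directly or the proton gradient that drives them. The other two deletions have no detectable effect on either transporter under these conditions.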